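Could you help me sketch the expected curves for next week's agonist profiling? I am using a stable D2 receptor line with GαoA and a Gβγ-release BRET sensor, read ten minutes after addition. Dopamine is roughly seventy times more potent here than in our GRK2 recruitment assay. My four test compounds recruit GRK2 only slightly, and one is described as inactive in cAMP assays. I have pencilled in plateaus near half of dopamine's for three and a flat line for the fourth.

Draw all four reaching 95-100%, including the cAMP-inactive compound. Dopamine's potency shift indicates enough spare receptors for slight activation to saturate this sensor.

1. Titrate to about 10 µM, leaving the fitted maxima free.
2. Include aripiprazole to check your cells, because not every laboratory sees saturation. If it matches dopamine, these plateaus cannot rank efficacy.
3. Rank the compounds using Gαi1 or arrestin, also at ten minutes.
4. Fit the operational model and subtract dopamine's log(τ/KA) from each compound's. Claim bias only where that difference changes significantly between pathways.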